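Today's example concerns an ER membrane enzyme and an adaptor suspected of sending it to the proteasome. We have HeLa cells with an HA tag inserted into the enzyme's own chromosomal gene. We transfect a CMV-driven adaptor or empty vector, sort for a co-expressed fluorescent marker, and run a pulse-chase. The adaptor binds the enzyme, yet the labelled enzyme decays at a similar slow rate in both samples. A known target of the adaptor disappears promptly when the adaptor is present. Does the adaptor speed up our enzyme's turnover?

Now, binding without destruction should make you ask where the substrate comes from. When it pours out of a transfected CMV plasmid, it can look stable even with plenty of adaptor attached, probably because the cell runs short of capacity to ubiquitinate and extract it. In that case you would switch the substrate to something gentler, like the SFFV U3 promoter, and fix its level before adjusting the adaptor.

But our enzyme is made from its own gene, under its own promoter. We have added no flood of substrate. CMV drives only the adaptor, which is a perfectly acceptable arrangement, and the known target tells us that the disposal route is working. There is nothing to reclone.

So analyse the chase in the ordinary way. Subtract background, divide each band by its time-zero value, and compare the decay curves across independent replicates. If they agree within error, conclude that the adaptor does not detectably accelerate this enzyme's degradation over the period you followed. Proteins can bind without one causing the other's destruction.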